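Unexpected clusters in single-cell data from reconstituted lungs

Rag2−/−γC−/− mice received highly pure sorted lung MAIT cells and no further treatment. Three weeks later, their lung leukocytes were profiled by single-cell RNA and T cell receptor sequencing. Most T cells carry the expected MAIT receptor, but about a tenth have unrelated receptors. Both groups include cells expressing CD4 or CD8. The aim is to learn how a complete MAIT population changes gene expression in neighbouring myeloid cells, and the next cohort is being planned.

Assigning the myeloid changes to MAIT cells now would ignore conventional T cells that probably grew from traces in the sort. Filtering out their barcodes cannot undo their influence on the tissue. It would also be a mistake to reject anti-CD4 and anti-CD8 because both groups express the targets. When given briefly and early, these antibodies clear conventional T cells, yet the expanded MAIT population ends up at a similar frequency with much the same subset mixture.

To fix the next cohort, follow these steps.

1. Collect donor lungs seven days after priming to expand MAIT cells.
2. Isolate live CD45+ CD3+ MR1–5-OP-RU tetramer+ cells by sorting, and note their CD4+, CD8+ and double-negative fractions.
3. Deliver 10^5 cells intravenously per mouse.
4. Inject both antibodies intraperitoneally, at 0.1 mg apiece, on day 2 and once more on day 5 or 6. End treatment there.
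5. Leave the graft until at least day 14, and then analyse all three subsets. Do not expect a double-negative preparation.

Before paying for more libraries, use flow cytometry on a small set of dosed and undosed recipients. Dosing should eliminate tetramer-negative T cells. Obtain MAIT numbers per lung, since a rise from 90% to nearly 100% of T cells can reflect contaminant removal alone. Check the subset fractions against the injected cells and the undosed mice. Should CD4 or CD8 appear to be missing, first test whether bound treatment antibody is hiding it. Also sequence hosts given antibodies but no graft, to reveal direct effects on myeloid transcription.

This remedy rests on limited observations in lung, which do not exclude small subset shifts or an early dip. The reason MAIT cells persist has not been established. Validate it again for larger or continued doses, different clones, earlier collection, other organs, or recipients with their own lymphocytes.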